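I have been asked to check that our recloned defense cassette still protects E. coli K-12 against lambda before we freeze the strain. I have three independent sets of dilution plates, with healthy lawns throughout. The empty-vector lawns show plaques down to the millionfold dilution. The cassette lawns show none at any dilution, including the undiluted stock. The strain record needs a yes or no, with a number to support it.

A plaque appears when an infection produces enough progeny to keep spreading. A defense that only trims that yield can leave counts unchanged, so before calling a gene weak or inactive, or ranking homologs, I would measure phage multiplication in liquid. Here, though, the plaques are gone, and I only need to know whether the cassette protects. A reduction this large already demonstrates that. I will divide the detection limit on the cassette lawn by the control titer, report efficiency of plating as below that value, and enter yes.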